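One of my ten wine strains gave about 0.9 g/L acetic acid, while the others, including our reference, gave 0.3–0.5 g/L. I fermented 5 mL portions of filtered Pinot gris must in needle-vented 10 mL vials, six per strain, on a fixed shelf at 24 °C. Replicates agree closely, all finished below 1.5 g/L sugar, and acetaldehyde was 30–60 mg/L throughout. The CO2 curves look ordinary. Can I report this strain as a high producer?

Compare the strains by ordinary one-way ANOVA with Tukey intervals, and report yours as a high producer in this must if the difference holds.

I would hesitate if the vials had been shaken. That worsens repeatability and tends to lower acetic acid at 5 mL, but greatly inflates it and acetaldehyde at 3 mL, despite CO2 curves resembling those of larger shaken vessels. Yours stood still with 5 mL, the most repeatable setup tested. Results vary among labs, making a local check worthwhile, but your close replicates and normal reference already provide it.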